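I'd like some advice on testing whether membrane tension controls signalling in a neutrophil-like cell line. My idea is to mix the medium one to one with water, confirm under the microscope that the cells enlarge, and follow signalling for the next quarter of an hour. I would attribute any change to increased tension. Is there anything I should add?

Add tether pulling, which reads apparent tension from the force on a thin membrane tube. Neutrophil-like cells can reach twice their volume at your dilution with no lasting force increase detectable, even when tension is initially low. Enlargement and altered signalling therefore cannot establish your claim.

Laboratories disagree on this response, so find out what your line does. Record each cell's volume and force before mixing and throughout your assay, and repeat with isotonic medium as a sham. Keep tension as a candidate explanation you can claim support for only if force rises clearly beyond the sham response.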